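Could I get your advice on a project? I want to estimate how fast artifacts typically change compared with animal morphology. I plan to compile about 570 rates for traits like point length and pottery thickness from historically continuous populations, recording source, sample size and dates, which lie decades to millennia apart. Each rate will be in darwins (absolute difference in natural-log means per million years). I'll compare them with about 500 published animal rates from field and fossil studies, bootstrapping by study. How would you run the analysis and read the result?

Dividing change by elapsed time makes rates comparable only if change accumulates in proportion to time. Traits usually reverse, pause or stay within functional limits. Under a random walk, net change grows with the square root of the interval, so a hundredfold longer interval gives a tenfold lower rate. Under bounded fluctuation, it gives a hundredfold lower rate. The same 10% change is roughly 1,000 darwins over a century and 0.1 darwin over a million years.

This effect will not cancel between the groups. The artifacts span decades to millennia, whereas the animal data mix field studies lasting years or decades with fossil intervals that can reach millions of years. Artifacts could look orders of magnitude faster than fossils, yet slower than living animals, even if all followed one process. Bootstrapping by study would simply put a confidence interval around that mixture.

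Sampling error also fails to cancel, because absolute differences turn noise into apparent change. With 20% variation among objects and 25 objects per sample, identical populations would differ by roughly 4 to 5% on average. Animals with 5% variation and the same sample size would differ by about 1%. This matters for small changes, although interval is probably the larger problem.

The analysis should therefore model log rate against log interval, group and their interaction, accounting for study and series and retaining the study bootstrap. Comparisons should be limited to intervals represented in both groups, with field and fossil data checked separately. Standard deviations should be recorded to estimate the noise floor, and absolute log change should also be plotted, since having time in the denominator itself produces a negative slope. Rates will very likely fall with interval in both groups. The defensible result is an artifact-to-animal ratio at a stated interval, such as 100 or 1,000 years where coverage permits. A pooled ratio would largely reflect the timescales sampled.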